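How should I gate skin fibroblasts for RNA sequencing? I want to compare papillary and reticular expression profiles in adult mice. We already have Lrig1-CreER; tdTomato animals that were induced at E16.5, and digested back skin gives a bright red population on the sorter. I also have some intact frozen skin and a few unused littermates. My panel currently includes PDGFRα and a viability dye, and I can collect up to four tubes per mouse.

Most people would start by collecting red fibroblasts as papillary and the rest as reticular. Unfortunately, both tubes could be mixtures. Efficient E16.5 induction labels papillary dermis, dermal papilla and arrector pili, but also abundant dermal sheath cells, reticular fibroblasts and occasional Sca1+ cells in the adipocyte layer. Sparse induction marks mainly arrector pili and dermal papilla, leaving many papillary cells unlabelled. Digestion removes the positional information that would reveal either problem.

1. Section your intact skin as a pilot. You need to see the labelling efficiency, which cannot be inferred from dose alone.

2. In each mouse, count red PDGFRα+ cells and divide by all PDGFRα+ cells within each compartment. Score the sheath apart from fibroblasts between follicles, and adipocytes apart from their stromal neighbours. The expected pattern rests on limited histology, so your own reticular fraction matters.

3. Check leakiness with uninduced mice of the same genotype. Reticular label is no reason to drop a donor.

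4. Add Sca1 to identify lower dermal cells, and check its distribution on sections. Dlk1 protein is absent in adults, and CD26 will not isolate papillary cells because most adult reticular fibroblasts carry it.

5. Choose donors at the same hair cycle stage. Current Lrig1 expression goes from scarce in telogen to nearly half of fibroblasts in anagen.

6. Sort live PDGFRα+ cells into the four tdTomato and Sca1 combinations, and name the tubes by their markers. Even the red Sca1-negative tube can contain sheath and other cells, so validate it before calling it papillary.

7. If your claim concerns developmental origin, add mice traced with Dlk1-CreER at E16.5. Their label should be restricted to the lower dermis in adult telogen skin, giving you a complementary population to compare.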